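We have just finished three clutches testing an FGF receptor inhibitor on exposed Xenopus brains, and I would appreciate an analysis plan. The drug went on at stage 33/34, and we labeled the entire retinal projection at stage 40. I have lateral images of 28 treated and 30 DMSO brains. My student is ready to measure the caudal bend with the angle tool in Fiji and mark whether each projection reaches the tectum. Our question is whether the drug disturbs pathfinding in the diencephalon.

A quick result from those two scores could say "no effect" even if a large share of axons never left the bend. Axons often stall there without straying, while the remainder follow the correct route and satisfy both tests.

Make thinning of the tract your main outcome. Have your student define the bend's landmarks, the tract boundary and the end of the search area on DMSO brains, then work blind. In Fiji, draw one line squarely across the tract at the bend and another across its widest part farther on. Divide the second length by the first. Do this for all well-labeled brains, using zero if nothing passes and setting aside a count of those that never reach the bend.

Compare treatments within clutches, expecting DMSO values near 1. For a reduced ratio, verify that the second width fell and that axon tips collect at the bend. To find where the drug acts, repeat the measurement after electroporating a dominant-negative receptor into the brain alone. Similar thinning would implicate the surrounding tissue.

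Keep the angles as well, since widths can miss a whole tract turning wrongly. The two scores have not been compared directly, so plot them together for your own brains.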